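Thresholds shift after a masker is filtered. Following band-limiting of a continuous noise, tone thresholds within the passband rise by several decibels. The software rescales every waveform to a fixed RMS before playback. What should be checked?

Check the noise spectrum level before and after filtering, because the RMS rescaling is the likely cause. Filtering removes power, and rescaling puts it back into the remaining band. The tone is masked mainly by noise within its own auditory filter, so its threshold rises accordingly.

For flat noise, the expected rise is 10 log10(original bandwidth / new bandwidth), or 3 dB for half the bandwidth and 6 dB for a quarter. Record both maskers at the output and compare their levels in a narrow band around the tone. If that difference matches the threshold shift, you have the explanation, and existing thresholds can be expressed relative to the actual spectrum level.

To fix it, scale the broadband noise first, filter with unity passband gain, and bypass the later normalization. If you can't bypass it, attenuate the filtered noise by the calculated amount afterward. Its overall level should then be lower. Also make sure the tone is added after rescaling, since normalizing the mixture makes both levels depend on the tone's amplitude.

If a shift remains at matched spectrum level, look for passband ripple or clipping. With a band near or below one auditory filter wide, slow envelope fluctuations can also make the tone harder to pick out, so repeat with a band several filters wide.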